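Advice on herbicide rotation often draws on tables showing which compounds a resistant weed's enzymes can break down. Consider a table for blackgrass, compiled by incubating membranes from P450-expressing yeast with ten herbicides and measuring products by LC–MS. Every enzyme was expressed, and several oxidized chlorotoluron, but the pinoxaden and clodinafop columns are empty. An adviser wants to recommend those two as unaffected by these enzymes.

Empty columns cannot yet support that advice. Expressed P450s can oxidize both herbicides in living yeast while their microsomes yield nothing detectable. Wherever a substrate lacks microsomal validation, incubate induced cultures with it for 24 hours and compare the medium with that of empty-vector cultures by LC–MS. Trust a blank only where a known oxidizer of that same herbicide succeeds in that format, and otherwise enter "unknown."

Rebuilding the whole table from cultures would risk another error, because cells can conceal nicosulfuron oxidation. That column should begin with microsomes supplied with NADPH.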